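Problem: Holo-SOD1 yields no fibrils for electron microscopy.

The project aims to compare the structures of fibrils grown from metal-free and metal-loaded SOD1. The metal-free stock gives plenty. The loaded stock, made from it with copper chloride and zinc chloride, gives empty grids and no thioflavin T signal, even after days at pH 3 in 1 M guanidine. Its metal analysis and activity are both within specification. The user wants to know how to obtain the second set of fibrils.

Likely origin: This pattern can arise during loading, when copper catalyzes oxidation of free cysteines. The enzyme still passes metal and activity tests, yet may no longer aggregate like protein metalated in cells. Harsher incubation risks giving you the structure of a modified protein.

Diagnosis: Shake never-stripped SOD1 in the same acidic buffer at 37 °C with a Teflon bead. Aggregation typically starts after 10 to 35 hours. Alongside it, test the loaded stock before and after removing its metals again.

Check thiols in the never-stripped, metal-free and loaded stocks. React 0.5 mg/ml protein with 3 mM newly dissolved 5 kDa maleimide-PEG in 1% SDS at pH 7 and 37 °C for three hours, then run SDS-PAGE. Fewer upshifted bands after loading indicate thiol loss. Mass gains of 32 or 48 Da, and labeling that stays low after reduction and desalting, support irreversible oxidation, though they do not prove it prevented fibrils.

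Remedy: Unless thiols are intact and stripping restores aggregation, grow the second set from never-stripped protein. Report its measured starting occupancy, since copper is often low.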